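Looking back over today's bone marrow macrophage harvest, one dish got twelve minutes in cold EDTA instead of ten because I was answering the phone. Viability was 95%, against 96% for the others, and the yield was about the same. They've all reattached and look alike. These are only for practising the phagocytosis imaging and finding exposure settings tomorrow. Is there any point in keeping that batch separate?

No, you can treat it like the others. Two extra minutes in cold EDTA is well within the normal range for lifting bone marrow macrophages, and 95% versus 96% viability is within counting error. With the same yield and normal reattachment, there's no sign that anything changed, and they have overnight to recover anyway. Since they're already plated, just leave them where they are and use whichever dish is handy.

For tomorrow, set the exposure on a well that has taken up plenty of particles, leaving some headroom so the brightest cells don't saturate. Keep one well without particles too, so you can see how much of the signal is the macrophages' own autofluorescence.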